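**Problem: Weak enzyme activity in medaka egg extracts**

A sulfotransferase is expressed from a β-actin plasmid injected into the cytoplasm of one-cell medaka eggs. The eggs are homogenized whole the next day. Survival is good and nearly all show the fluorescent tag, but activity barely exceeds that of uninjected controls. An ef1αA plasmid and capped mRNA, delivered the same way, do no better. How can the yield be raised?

**Remedy:** Return to the ef1αA construct and inject it into the yolk. Use a Ds backbone at 10 ng/µL with 100 ng/µL Ac transposase mRNA, giving 2–4 nL per egg. Expect roughly 3.5 times the activity at one day, with modestly lower survival.

**Reason:** Cytoplasmic injection targets the embryo, but your extract also collects protein made outside it. The three constructs roughly tie in cytoplasm, and only ef1αA gains substantially in yolk, so promoter and site must change together. Evidence is limited, so confirm by comparing sulfotransferase activity from both sites.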